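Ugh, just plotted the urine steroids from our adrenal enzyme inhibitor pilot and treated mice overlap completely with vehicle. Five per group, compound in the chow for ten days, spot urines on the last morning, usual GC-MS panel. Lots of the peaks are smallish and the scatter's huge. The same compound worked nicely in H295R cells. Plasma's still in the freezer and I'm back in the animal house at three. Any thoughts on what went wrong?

My best bet is that the urine panel missed the effect, assuming it's the usual human one. H295R cells are human and make cortisol, whereas adult mouse adrenals essentially lack CYP17A1 and make corticosterone, much of which is excreted as polar metabolites that human panels ignore. Spot urines add plenty of scatter on top.

The quickest test is LC-MS/MS on your frozen plasma for progesterone, 11-deoxycorticosterone (DOC) and corticosterone, plus aldosterone if relevant. About 50 µL often covers the first three. Compare substrate to product, such as DOC to corticosterone for CYP11B1, because ACTH drive can restore the product despite a real block. Save an aliquot for drug levels.

If the ratio shifts, the compound worked and only the readout needs changing. If it doesn't, I'd consider these in order:

- Exposure was too low. Poor intake, instability in chow or rapid clearance would all give low plasma drug, although levels can also fall after night feeding ends. Assay the diet, then try gavage with sampling at about 1, 4 and 8 hours.
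- The compound is weaker against the mouse enzyme. Suspect this if unbound drug levels comfortably exceed your cell IC50, and test it on ACTH-stimulated mouse adrenal pieces before raising the dose.
- The block is partial and hidden at rest. Sampling 30 to 60 minutes after ACTH should bring it out.

If your target is CYP17A1 itself, you'll need a gonadal readout or a cortisol-producing species such as the guinea pig.

At three, collect the food intake and body weight records and bag some of the medicated chow. If the mice are still on treatment, keep them on it until the plasma is back, protocol permitting. If they're being culled, take blood, then weigh and freeze the adrenals, since enlargement would support ACTH compensation. Bleed at a fixed time, within two to three minutes of touching the cage, or handling stress will swamp the corticosterone.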